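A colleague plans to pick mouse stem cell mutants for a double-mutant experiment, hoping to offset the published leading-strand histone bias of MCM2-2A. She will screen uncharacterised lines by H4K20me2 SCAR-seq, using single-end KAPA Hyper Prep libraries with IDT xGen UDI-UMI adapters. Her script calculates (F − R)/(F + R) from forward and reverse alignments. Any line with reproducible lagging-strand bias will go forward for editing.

The plan needs MCM2-2A itself in the screen. Her shortlist depends on comparing her own signs with a published direction, yet libraries made this way appear to show the complement of the nascent strand. She could therefore select lines that share the very bias she hopes to offset, and discard the useful ones. Reproducibility offers no protection, because every replicate would be reversed alike.

She should profile H4K20me2 in MCM2-2A mouse embryonic stem cells with her own reagents and unmodified script. Its leading-strand preference ought to produce a trough left of initiation zones and a peak to the right. If so, her formula stands.

If trough and peak have changed places, the first thing to try is multiplying by −1 for this control and all candidates handled the same way. She should do so at a single step, since repeating it restores the error, and verify that the control now has the expected shape. The lines to take forward are those whose bias opposes that of her own MCM2-2A sample.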